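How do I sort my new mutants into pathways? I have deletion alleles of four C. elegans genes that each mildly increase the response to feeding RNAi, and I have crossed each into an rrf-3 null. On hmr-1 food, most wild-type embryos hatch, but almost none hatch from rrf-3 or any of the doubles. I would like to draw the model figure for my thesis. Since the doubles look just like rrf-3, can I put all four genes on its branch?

You cannot place them yet. With rrf-3 already near complete lethality, a more sensitive double would look the same. Your figure needs a dose at which rrf-3 mostly hatches.

That dose may be surprisingly close to full strength. A clone that spares wild type may barely push a sensitive mutant over the threshold for lethality, so even a twofold dilution could erase the phenotype in every strain and again make them look alike.

Blend density-matched hmr-1 and empty-vector cultures at 100%, 85%, 75%, 67% and 50% RNAi by volume. Test rrf-3 and keep the strongest blend giving about 5–20% lethality, which leaves ample room for an increase. Dilute further only if lethality is still high at 50%. Support for this window is limited and comes from another clone, so let your pilot decide.

Then score each double beside both parents on one batch of plates, with vector-only controls, and confirm with a second weak clone. A double that exceeds both parents supports a separate branch, provided both alleles are null.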